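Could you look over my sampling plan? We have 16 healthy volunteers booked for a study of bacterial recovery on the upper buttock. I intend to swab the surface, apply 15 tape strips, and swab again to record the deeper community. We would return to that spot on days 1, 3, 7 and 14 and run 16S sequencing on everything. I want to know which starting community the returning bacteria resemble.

Take your deep baseline at about 10 strips and keep 15 for the injury. Bacteria live mainly in the outer layers, so by 15 their DNA is usually undetectable. Your second swab would probably fail or capture contaminants, making later samples look falsely distant from it.

Results vary between labs, so first run 16S qPCR after 0, 5, 10 and 15 strips with your own tape. The deepest level reliably above blanks sets your reference.

On day 0, mark three 2 cm² patches on one buttock and strip them 0, 5 and 10 times, adjusted to that pilot. Immediately swab each once, using about 50 firm strokes of a moistened swab. Confirm that each exceeds air-exposed blanks.

On the opposite buttock, strip four unswabbed patches 15 times. Sample a new one at each visit, since revisiting a spot could remove the bacteria you are following.

Report weighted UniFrac distances to each volunteer's own surface and deep baselines. By day 14 the community may resemble the deeper one, so a surface comparison alone can understate recovery.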